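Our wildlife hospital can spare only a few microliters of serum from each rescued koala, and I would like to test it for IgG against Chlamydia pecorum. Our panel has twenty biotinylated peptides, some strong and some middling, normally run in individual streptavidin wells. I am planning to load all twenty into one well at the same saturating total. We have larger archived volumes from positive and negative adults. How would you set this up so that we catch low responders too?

I would begin with only your strongest peptides. When peptides divide a fixed total, a serum usually gives less signal than it does on its best peptide alone, and some positive animals become negative. With twenty, each is supplied at a twentieth of its normal amount, which might weaken binding if antibodies then struggle to reach a matching peptide with both arms. Some laboratories pool with little loss and others lose a good deal, so use the archive to find out before spending the rescue samples.

1. Rank the peptides by their reactivity with archived positives in individual wells. This choice matters most, since strong mixtures detect far more positives than moderate ones.
2. Mix the top candidates, perhaps six to start, in equimolar amounts totaling 25 pmol per well.
3. Select about 15 archived positives, deliberately including low responders and animals that recognize just one peptide. Include negative koalas too.
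4. Test every serum on the mixture and on the individual peptides, with the same serum dilution, conjugate, substrate and timing.
5. Derive each format's cutoff from the negatives, matching the mixture's specificity to that of the whole separate-well panel. The mixture may need a higher cutoff, which can cost further positives.
6. Count the koalas that are positive in individual wells and negative on the mixture. Even strong peptides can lose some.
7. If you lose animals you need to detect, try a smaller or stronger set. Admit a middling peptide only when the same comparison shows more positives gained than lost.
8. Confirm a satisfactory mixture on different archived animals. Repeat the comparison if you later measure another antibody class.

For now, freeze the smallest samples and use individual wells for urgent cases. Move the rescues to one well once a mixture holds on to your low responders in both rounds.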